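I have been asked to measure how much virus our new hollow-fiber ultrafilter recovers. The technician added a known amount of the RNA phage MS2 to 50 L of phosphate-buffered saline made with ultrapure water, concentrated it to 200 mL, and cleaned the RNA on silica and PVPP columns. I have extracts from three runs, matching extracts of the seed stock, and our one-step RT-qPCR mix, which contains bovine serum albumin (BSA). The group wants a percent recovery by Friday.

Normally I would run the BSA mix and read copies from a standard curve, and the weakness of that is that it assumes samples amplify as well as standards. With river or reservoir water they may not. Ultrafiltration concentrates humic substances, some pass both columns, and BSA may barely help an RNA assay. There I would also include T4 gene 32 protein at 25 ng/µL and test it on spiked extracts, since labs report mixed results with it.

But what went through this filter? It was saline made with ultrapure water, so there were no humic substances to concentrate. I have no reason to change the mix.

I will run the concentrates and seed stock in triplicate, alongside standards and no-template controls. My routine check, the same RNA spike in extract and in clean water, should agree within about two cycles once I allow for the MS2 already present. Then I will scale for the volumes extracted and tested, divide total copies recovered by total copies added, and multiply by 100.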